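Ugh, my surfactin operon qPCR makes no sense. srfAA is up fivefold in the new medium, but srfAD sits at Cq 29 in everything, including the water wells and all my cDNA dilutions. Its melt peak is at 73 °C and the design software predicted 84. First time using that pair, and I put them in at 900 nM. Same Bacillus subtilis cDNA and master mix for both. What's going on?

Your srfAD signal is almost certainly primer dimer. It appears in water, ignores dilution and melts 11 °C too low, and 900 nM primer encourages it.

- Run the products on a 3% gel. Dimer will sit around 40 to 60 bp, whereas contamination would give the full-size amplicon.
- Retry at 200 to 300 nM with a 58 to 64 °C gradient, using water and genomic DNA controls.
- If genomic DNA gives no proper product, check the ordered sequences against your strain and redesign, avoiding complementary 3′ ends. I'd order two new pairs now, as they're cheap.

Discard these srfAD values, since they say nothing about expression. Your fivefold srfAA increase stands, provided its own controls are clean.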